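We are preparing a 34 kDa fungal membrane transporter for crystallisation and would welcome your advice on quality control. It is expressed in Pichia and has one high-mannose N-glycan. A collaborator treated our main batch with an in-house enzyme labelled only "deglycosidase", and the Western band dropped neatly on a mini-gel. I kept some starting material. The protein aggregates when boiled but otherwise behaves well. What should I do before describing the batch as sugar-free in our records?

The unidentified enzyme is what catches my attention. An Endo H-type enzyme would leave one GlcNAc on your transporter, while PNGase F would remove everything. Either would give the drop you saw against starting material.

You may still be able to distinguish them by blotting. One GlcNAc is just 203 Da, but SDS binding, shape and charge also govern mobility, and a membrane protein this small can run visibly higher with that sugar attached. The evidence is narrow, so test your own system as follows.

1. Denature some retained starting material in 1% SDS at room temperature, without boiling, and split it three ways.

2. Keep one part undigested. Treat another with commercial Endo H and the third with commercial PNGase F, each in its recommended buffer. Add excess nonionic detergent before the PNGase F, because SDS inhibits it. Continue until no starting band remains.

3. Use a longer gel if possible. Load undigested material, Endo H product, PNGase F product and your main batch next to one another. Dilute them to give slim bands of matching intensity, as overloading will hide the difference.

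4. Examine the two commercial digests first. You want three heights overall, with a clear fall after Endo H and a small additional fall after PNGase F. Everything depends on seeing that small fall again on a second run. If it is missing, a match between your batch and either digest cannot establish that it is sugar-free.

5. If the digests separate, locate your batch. The PNGase F position supports complete removal, and the Endo H position suggests a stub.

6. Treat a little of the batch with PNGase F too. Movement reveals leftover N-glycan, but an unchanged band cannot exclude a resistant single GlcNAc.

PNGase F also turns the attachment asparagine into aspartate, which may account for some of the spacing. For a definitive composition, request mass spectrometry.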